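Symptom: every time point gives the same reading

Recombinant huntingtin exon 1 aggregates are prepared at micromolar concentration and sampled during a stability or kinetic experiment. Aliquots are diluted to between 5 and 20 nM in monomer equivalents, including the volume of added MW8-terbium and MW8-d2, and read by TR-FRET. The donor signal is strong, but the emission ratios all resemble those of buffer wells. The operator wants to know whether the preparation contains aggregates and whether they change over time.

The telling detail is the final concentration of 5 to 20 nM. MW8/MW8 TR-FRET detects these aggregates only above roughly 40 nM and covers about two log units, so even an excellent preparation would probably look blank. Such dilutions are often chosen to avoid antigen excess, or borrowed from washed electrochemiluminescence assays, where the same pair reaches picomolar levels. TR-FRET is probably less sensitive because it needs two closely spaced antibodies and leaves unbound label in the well.

1. Return to the stock and aim for about 500 nM final. For a 10 µM stock, resuspend thoroughly and dilute tenfold in buffer containing albumin and Tween-20.
2. Scale the antibodies. Multiply 1 ng MW8-terbium and 10 ng MW8-d2 by the well volume divided by 6 µl. A 20 µl well needs about 3.3 ng and 33 ng.
3. Combine 10 µl diluted sample with 10 µl antibody mix. Incubate for one hour at room temperature, then read the 665/615 nm ratio.
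4. Titrate twofold from a few micromolar to about 20 nM before rerunning the experiment. The detection limit is the concentration giving the blank mean plus three standard deviations. Choose a point high in the proportional region. A signal near blank calls for more sample, whereas a signal that rises on dilution suggests a hook.
5. Multiply the chosen concentration by the smallest fraction you need to measure. The result should be several times your limit.
6. Run uncleaved fusion protein and cleaved Q16 as specificity controls. Switching to 4C9/4C9 gains little sensitivity, and that pair also responds to both controls.

If samples cannot be kept concentrated enough, use electrochemiluminescence, diluting below about 1 nM to keep unaggregated protein from registering. These approximate limits rest on thin evidence and vary with labeling, reader and aggregate structure, so let your titration decide.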